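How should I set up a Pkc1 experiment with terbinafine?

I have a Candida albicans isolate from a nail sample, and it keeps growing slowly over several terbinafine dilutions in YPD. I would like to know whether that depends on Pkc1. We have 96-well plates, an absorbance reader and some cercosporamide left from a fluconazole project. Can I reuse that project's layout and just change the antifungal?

Best answer: Keep the layout, but change the inhibitor to staurosporine. Cercosporamide is more selective and works with fluconazole, yet with terbinafine it can show no enhancement even though genetically weakening Pkc1 makes cells hypersensitive. It reportedly even makes hypersensitive mutants resistant to terbinafine. Both of your antifungals target ergosterol synthesis, but that does not make them compatible with the same inhibitor.

The compounds may inactivate one another, although this is unproven and the direct evidence is narrow. Add a cercosporamide series if you want to see how your isolate behaves.

Start with staurosporine alone, in twofold steps from about 5 to 1,000 ng/mL. Pick the highest dose that leaves roughly 90% of normal growth. For orientation, 37.5 ng/mL is a working dose with terbinafine, while fluconazole protocols use around 300–500 ng/mL, so do your own titration.

Next, run terbinafine dilutions with and without your chosen dose. Include concentrations that by themselves cut growth by less than half, leaving room to see enhancement. Read OD600 after 48 hours at 30°C. Subtract the blank and divide by the matching terbinafine-free control, which for the combination wells is staurosporine alone. Compare the lowest concentrations giving 80% inhibition. A lower MIC80 with staurosporine supports a role for Pkc1.

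If nothing shifts, confirm that the inhibitor enhances micafungin. That only shows it is active, so also examine the inhibitory terbinafine concentrations, where better growth with the inhibitor means antagonism. If you have a hypersensitive strain, see whether the inhibitor rescues it. Rescue means that your negative says nothing about Pkc1 and you need another inhibitor.

A negative can still be real. Cdr1 overexpression can preserve much fluconazole resistance despite Pkc1 inhibition, though this is not established for terbinafine. Finally, staurosporine hits many kinases, so confirm a positive genetically, and recheck dose and compatibility if you change medium or species.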